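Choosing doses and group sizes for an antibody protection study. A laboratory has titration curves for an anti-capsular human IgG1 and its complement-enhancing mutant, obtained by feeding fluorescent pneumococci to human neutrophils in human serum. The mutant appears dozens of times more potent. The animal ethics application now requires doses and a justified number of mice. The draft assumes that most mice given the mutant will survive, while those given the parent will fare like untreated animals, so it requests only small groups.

A sample size is only as good as the assumed effect, and this effect was estimated with the wrong species' complement. A parent IgG1 that does little in human serum can promote phagocytosis in mouse serum and protect mice. A gap of dozens of times may become only a few-fold in animals, leaving small groups unable to separate the antibodies. The comparison should therefore be repeated before the application is finished.

Obtain serum from the intended mouse strain and use it at 2.5%. This is generally enough for human neutrophils, and more is needed only if a positive control barely exceeds background. Run 2.5% pooled human serum depleted of IgG and IgM in parallel.

After verifying equal binding, dilute both antibodies twofold from about 8 µg/mL. Opsonize fluorescent bacteria, ideally the challenge strain, for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix. For each serum, include no antibody, an irrelevant IgG1, and both antibodies in serum heated at 56°C for 30 minutes. Heating should remove complement-dependent uptake. Verify internalization by confocal microscopy.

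Plot raw mean neutrophil fluorescence, since scaling to the parent conceals its improvement. Within each serum, the mutant's advantage is the parent concentration divided by the mutant concentration producing the same uptake. If the parent falls short throughout, state a lower bound. The human curves, confirmed in 5% normal human serum, speak to clinical promise.

If the mouse advantage is smaller, size the groups for a modest difference between two active treatments. Include the parent at the mutant's dose and about threefold higher. Use bacteremia and survival, because early lung counts may miss differences, and analyze the sexes separately, because males may be less well protected.

Evidence for the species effect is narrow, and mouse serum is not a validated predictor of protective dose. A small dose-finding pilot should check the assumptions.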